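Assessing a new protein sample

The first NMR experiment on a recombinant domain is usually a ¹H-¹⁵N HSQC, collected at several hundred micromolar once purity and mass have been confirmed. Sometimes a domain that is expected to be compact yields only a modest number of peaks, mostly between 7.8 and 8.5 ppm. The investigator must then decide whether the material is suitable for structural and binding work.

Such a pattern need not mean disorder. Aggregates of folded molecules tumble slowly, so their rigid cores vanish from the spectrum while mobile residues persist. Before remaking the protein, record a much longer spectrum at roughly 20 μM, then raise CHAPS stepwise toward 10 mM. The return of many dispersed peaks, with a total approaching residues minus prolines minus one, points to a folded domain. Since CHAPS may mask interactions, also add the unlabeled domain to its labeled partner in detergent-free buffer, and follow both peak heights and positions.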